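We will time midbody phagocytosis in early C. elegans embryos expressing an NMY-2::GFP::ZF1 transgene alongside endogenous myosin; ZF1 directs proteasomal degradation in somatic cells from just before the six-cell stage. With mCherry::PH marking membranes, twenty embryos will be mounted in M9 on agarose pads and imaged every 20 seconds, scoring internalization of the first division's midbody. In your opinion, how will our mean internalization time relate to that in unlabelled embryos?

Your mean internalization time should be essentially the same as in unlabelled embryos, within normal variation between embryos at a matched temperature.

Putting a degron on myosin might seem risky, since engulfment depends on the actin cortex. For it to alter the timing, though, degradation would have to leave the engulfing cell short of working myosin. ZF1 targets only the transgenic protein, and the untagged endogenous NMY-2 remains to do its usual job. The first midbody also forms well before degradation begins, so the degron has no opportunity to disturb its assembly.

After abscission, the reporter in the released midbody is separated by membrane from the cytoplasmic degradation machinery. It stays bright while cortical and cytoplasmic GFP fade in the somatic cells, which makes the remnant easier to follow. With mCherry::PH showing when it is enclosed and leaves the cell surface, 20-second frames are ample for a process that unfolds over minutes, and twenty embryos should give a representative mean.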